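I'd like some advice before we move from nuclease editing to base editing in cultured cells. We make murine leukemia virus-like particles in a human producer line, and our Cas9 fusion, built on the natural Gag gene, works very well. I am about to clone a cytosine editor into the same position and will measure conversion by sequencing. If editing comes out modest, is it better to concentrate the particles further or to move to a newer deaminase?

Make that choice after measuring how much editor the preparation contains. Native Gag coding sequence can restrict the supply of a fused base editor even in a backbone that delivers Cas9 well. Sequencing alone cannot separate a scarce enzyme from a weak one. Concentrating might mask a shortage, and a new deaminase might inherit it.

First, since you are cloning anyway, build two fusions, one with native Gag and one with human-codon-optimized Gag. Use your existing Gag-Pol helper for both. For AncBE4max fused to MMLVgag-3xNES and made in Gesicle 293T cells, recoding roughly doubles editor content and improves editing in culture, severalfold at best. Another cargo or producer line may not benefit, which is why you need the native control.

Second, produce both beside your Cas9 particles. A workable mix for a T75 seeded with 5 × 10^6 cells is 1,125 ng fusion, 3,375 ng helper, 400 ng VSV-G and 4,400 ng guide plasmid.

Third, blot all three for cargo and p30 capsid, detecting the cargoes through a shared tag such as FLAG. FLAG and p30 ELISAs will give you numbers. Low p30 calls for fixing production. Low editor per p30 in the native preparation makes the recoded version your first remedy to try.

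Fourth, compare editing from independent preparations at several sites. Stay below saturation, where differences in supply can still show. Match by p30 if you need to know whether you have better particles or just more of them.

Finally, if content resembles that of Cas9 but editing is weak, introduce the editor and guide by plasmid or mRNA. If that works, investigate cargo release, guide loading, exposure time or a higher dose, which is where concentrating fits. If it fails despite confirmed expression, examine the guide, deaminase and repair.

Order the recoded Gag now, and keep your deaminase until those measurements give you a reason to change it.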